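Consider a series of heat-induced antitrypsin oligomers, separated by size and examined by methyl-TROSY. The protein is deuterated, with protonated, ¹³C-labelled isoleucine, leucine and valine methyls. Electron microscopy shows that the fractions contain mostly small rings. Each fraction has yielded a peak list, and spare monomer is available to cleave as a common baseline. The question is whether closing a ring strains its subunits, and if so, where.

A methyl's chemical shift reports its local surroundings. For either nucleus, write the oligomer shift as δ(oligomer) = I + L, where I is the value in a fully inserted subunit and L is any contribution from linkage.

The baseline is δ(monomer) = I + C, where C is the change introduced by the particular cut. Subtraction gives L − C. The measured difference therefore represents linkage only when C is close to zero.

Glu-C is the convenient enzyme because it escapes trapping. However, it cuts at P5–P4, removing four residues from the strand that enters sheet A. Methyls near the sheet's base lose their usual neighbours, and their peaks move by up to some 0.3 ppm. Even with L equal to zero, every fraction would show the same convincing patch of apparent strain.

Minimising C requires a complete strand, hence cleavage at P1–P1′, which chymotrypsin provides. Antitrypsin captures this enzyme, so much of the protein is sacrificed as covalent complex. More starting material can compensate for that loss, whereas no amount of signal averaging removes C. The procedure follows.

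1. Test the digest on an aliquot, then react two moles of bovine chymotrypsin per three of antitrypsin at 37 °C overnight.
2. Add serine protease inhibitors and perform anion exchange in 20 mM Tris, pH 8.0, over 0–1 M NaCl.
3. Retain fractions lacking complex and uncut protein on SDS-PAGE, and establish the cleavage position by mass spectrometry.
4. Measure every sample in identical buffer at 328 K.
5. Transfer assignments, taking ¹H matches within 0.05 ppm first and larger moves only when structurally plausible.
6. Plot Δδ = √[ΔδH² + (ΔδC/4)²] on the structure.

Subtracting the chymotrypsin product's shifts from those of a Glu-C product estimates C directly. If the rings match the former, their subunits have the inserted conformation, although the connection itself remains an inference.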